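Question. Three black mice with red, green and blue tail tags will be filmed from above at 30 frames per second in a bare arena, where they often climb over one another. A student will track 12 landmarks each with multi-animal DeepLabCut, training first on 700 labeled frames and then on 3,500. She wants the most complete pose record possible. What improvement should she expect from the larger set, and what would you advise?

Model answer. The plan relies on more examples to improve a process with several stages. The software has to find points, group them into bodies and follow those bodies through time, although the bodies often overlap.

Examples teach a network what a landmark looks like. They probably do much less to settle who owns it when two bodies occupy the same patch of image, and a point that can't be assigned may be discarded or given to a neighbor.

Here the ambiguous moments are the climbs. She should expect good tracking of separated mice from both models, and gaps and identity swaps during contact from both. In this mode, even five times the labeling brings little improvement, so most of her extra effort would be wasted.

Because the tags distinguish the mice and all three stay in view, a single-animal project can recover more correct keypoints during contact. It always predicts every named part, so identity can go into the names. She should set `multianimal=False`, define 36 parts such as `red_nose` and `blue_nose`, and draw skeleton links only within each mouse. She should label all three in every training frame, include plenty of climbs, and add about 200 frames per round. She can stop when the fraction of all hand-labeled, held-out points that the model gets right levels off.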